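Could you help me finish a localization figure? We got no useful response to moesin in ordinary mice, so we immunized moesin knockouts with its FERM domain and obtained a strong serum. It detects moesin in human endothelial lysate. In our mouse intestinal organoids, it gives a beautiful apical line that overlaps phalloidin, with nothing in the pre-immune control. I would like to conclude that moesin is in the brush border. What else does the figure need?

It needs evidence that your organoids contain moesin. Intestinal epithelium is rich in its paralog ezrin, which sits in the brush border, and generally has little moesin. Your knockouts could have made ezrin-binding antibodies despite expressing ezrin, and neither phalloidin nor pre-immune serum would expose that.

1. Run 25 µg of organoid lysate beside mouse spleen and probe separately for moesin, ezrin and radixin. Include about 2–8 ng of purified standards on each blot so that you can compare amounts. This matters most, because human endothelium says nothing about your cells.

2. Establish which bands your serum recognizes, using knockouts or verified knockdowns in material expressing these proteins.

3. Stain normal, moesin-null and ezrin-depleted organoids in one session. An apical line that survives moesin loss but fades with ezrin depletion points to ezrin.

4. If the serum binds ezrin, adsorb it against purified ezrin and repeat the controls. If moesin is undetectable, localize it in cells that express it.

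For now, write that the antiserum labels the brush border, and make no claim for moesin.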